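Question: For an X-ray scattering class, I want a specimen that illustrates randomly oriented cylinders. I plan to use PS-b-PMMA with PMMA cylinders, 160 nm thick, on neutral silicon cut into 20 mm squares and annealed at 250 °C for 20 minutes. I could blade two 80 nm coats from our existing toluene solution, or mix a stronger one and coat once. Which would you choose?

Best answer: One of your options puts an interface inside the specimen. It's natural to assume that an interface between identical materials vanishes on heating, but that takes time. If each side develops its own order first, the interface can steer the final structure even though it eventually becomes invisible.

In your case, the second sweep of toluene can leave the first coat largely in place. The two layers then probably microphase-separate as thin films, and the new domains slow the exchange of chains. For PMMA cylinders with your substrate and anneal, the outcome is vertical order through the whole depth. Most people would be delighted, but your students would be learning to recognise random orientation from the scattering of an aligned sample.

Mix the stronger solution. Random orientation is what a single 160 nm coat gives, and you can't transfer that expectation to two coats adding up to 160 nm, whose structure has to be predicted from the thin layers and their joining. With a gap near 50 µm, tune concentration and speed until one pass gives the full thickness. Anneal a spare square too, infiltrate its PMMA with metal oxide, remove the polymer, and check a cleaved edge for mixed orientations before the class.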